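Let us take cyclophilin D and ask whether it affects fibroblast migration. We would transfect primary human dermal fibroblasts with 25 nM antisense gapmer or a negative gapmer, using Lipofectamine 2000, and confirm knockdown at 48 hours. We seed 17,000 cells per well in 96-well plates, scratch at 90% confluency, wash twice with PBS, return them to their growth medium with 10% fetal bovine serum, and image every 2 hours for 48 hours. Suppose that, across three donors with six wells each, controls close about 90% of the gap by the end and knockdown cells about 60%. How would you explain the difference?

We can say that knockdown slows gap closure, but we cannot yet attribute this to migration. A scratch fills through both movement and division, and nothing in our protocol stops division. In 10% serum, dermal fibroblasts double roughly every 24 to 36 hours, so cells released from crowding at the wound edge have time for one or two rounds. If losing cyclophilin D, a mitochondrial protein, slowed that growth, the controls could finish with enough extra cells to explain much of the difference between 90% and 60%. Agreement across three donors would not help, since the same effect could occur in each.

We can first return to the images from the opening 12 hours, when division has contributed little, and track individual cells at the edge. We should then repeat the assay after pretreating both groups with mitomycin C, checking that cell numbers stay level and viability is similar. If knockdown cells still lag, we have evidence of impaired migration. If the difference disappears, slower proliferation is the likely explanation.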